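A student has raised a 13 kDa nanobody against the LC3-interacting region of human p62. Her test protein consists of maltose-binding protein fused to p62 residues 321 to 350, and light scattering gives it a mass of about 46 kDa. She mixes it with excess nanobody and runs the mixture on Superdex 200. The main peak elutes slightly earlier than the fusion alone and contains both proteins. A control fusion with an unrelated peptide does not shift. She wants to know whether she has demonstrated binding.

**1. When can a nanobody make p62 elute later?**

This can happen when p62 starts as an oligomer and the binder takes it apart. Full-length p62 polymerizes through its PB1 domain, and even a binder at the distant UBA domain can disrupt those oligomers, although the evidence rests on one nanobody. The loss of assembly then outweighs the added mass.

**2. Could that affect this experiment?**

No. The fusion carries only a short peptide from p62, with neither the PB1 nor the UBA domain, and its measured mass matches a single chain. It has no oligomer to lose. An assembly-defective reference or a particle count would add nothing to this binding test.

**3. How should she read the result?**

She should read it in the usual way. One nanobody bound to one fusion gives about 46 + 13 = 59 kDa, which should elute somewhat earlier. The shift, the presence of both proteins and the unshifted control together demonstrate binding to the p62 peptide. She can pool the shifted peak as her complex.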